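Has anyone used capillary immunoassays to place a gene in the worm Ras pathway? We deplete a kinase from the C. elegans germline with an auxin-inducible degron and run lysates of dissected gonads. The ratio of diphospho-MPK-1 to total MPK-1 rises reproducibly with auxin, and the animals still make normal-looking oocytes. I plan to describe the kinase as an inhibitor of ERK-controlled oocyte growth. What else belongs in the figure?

You need to show where the signal rises and what depletion does in sensitized backgrounds. A lysate averages regions with different jobs. Ras-driven small oocytes are linked to MPK-1 switching on too soon, in early pachytene, whereas activation at the loop is not enough. Animals lacking rskn-1 have extra loop phosphorylation and normal oocytes, but the mutation suppresses activated Ras and enhances weak mpk-1. Your ratio could therefore be accurate while your label is backward.

First, stain intact gonads. Prelabel depleted and control samples with different marker antibodies, combine them for diphospho-MPK-1 staining, and mount them together. Set exposure on auxin-treated wild type, then score early pachytene, midpachytene, loop and proximal oocytes.

Second, set that map beside the morphology. An increase restricted to the loop, with your normal oocytes, gives no grounds to expect Ras enhancement. If the kinase is an ERK substrate, suppression is a serious possibility, because it might relay the signal as well as feed back on it. This is a plausible but unproven account of RSKN-1.

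Third, and most importantly, move the degron system into activated let-60 and weak mpk-1, and measure oocytes with and without auxin. Depleting an inhibitor should aggravate the small let-60 oocytes and correct the large mpk-1 ones. If it corrects let-60 and aggravates mpk-1, your kinase promotes this output.

Fourth, run all strains at both 20 and 25 °C, as even complete loss of a protein can have temperature-dependent effects.

Fifth, examine phosphorylation of an MPK-1 substrate such as HTP-1, and look for pachytene nuclei lingering past the loop. Less substrate phosphorylation and lingering nuclei would support reduced signaling.

The rskn-1 precedent rests on one deletion and mostly qualitative imaging, so it cannot tell you how your kinase will behave. Make your own interaction tests the central panel.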